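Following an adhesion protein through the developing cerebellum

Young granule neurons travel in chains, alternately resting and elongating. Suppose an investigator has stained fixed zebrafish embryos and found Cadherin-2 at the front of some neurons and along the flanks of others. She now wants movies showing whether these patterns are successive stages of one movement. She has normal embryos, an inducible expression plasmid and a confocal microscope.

Such movies usually come from injecting DNA encoding a fluorescent fusion, which scattered cells make on top of their own cadherin. A full-length fusion can stop these cells. Removing only the adhesive region is also unsafe, because a membrane-anchored cadherin tail can act as a dominant negative, probably by competing for catenins. Affected cells may look healthy and polarized yet never depart.

The reporter should therefore lack both adhesion and cytoskeletal attachment. Retain the signal peptide, prodomain and first extracellular repeat (EC1), omit EC2–EC4, and continue with EC5, the transmembrane segment and the few charged residues beyond it. Put the fluorescent protein in place of the remaining tail. The product marks the cell's own cadherin by associating with it in the same membrane.

Support for this design is limited to one cell type, so validate it. Compare departure, chain formation, speed and direction between the brightest cells and unlabeled neighbors. Confirm colocalization and co-immunoprecipitation with differently tagged full-length cadherin. For quantitative native localization, tag the endogenous gene instead.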